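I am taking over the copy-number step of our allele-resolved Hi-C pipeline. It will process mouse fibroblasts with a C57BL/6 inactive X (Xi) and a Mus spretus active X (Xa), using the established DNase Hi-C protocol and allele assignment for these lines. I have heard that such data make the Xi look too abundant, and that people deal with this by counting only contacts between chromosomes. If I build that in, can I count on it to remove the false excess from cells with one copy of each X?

Yes. In these lines, with this protocol, the excess comes from contacts within chromosomes. Including them adds something like 10–20% to the Xi, and leaving them out brings one-Xi, one-Xa cells to within a few percent of 1. I don't need to know why they favor the Xi to exclude them.

My step will take deduplicated primary alignments with mapping quality of at least 30, select allele-assigned pairs spanning two chromosomes, and count their ends. For each library, it will divide the X's C57BL/6-to-spretus ratio by the genome-wide one. It will also print the autosomal ratios, to reveal a shifted baseline, and the all-pairs value for comparison. Scaling to a parental line would be a poor substitute, because edited derivatives can show greater inflation.

I am less sure how faithfully the output would follow an actual gain, loss or mixed population. I will therefore make the between-chromosome ratio our default, let genomic DNA overrule it, and send any apparent imbalance for karyotyping.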